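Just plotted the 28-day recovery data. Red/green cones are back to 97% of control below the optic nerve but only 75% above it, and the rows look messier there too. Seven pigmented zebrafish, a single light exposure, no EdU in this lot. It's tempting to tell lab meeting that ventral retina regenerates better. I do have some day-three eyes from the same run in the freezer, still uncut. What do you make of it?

I wouldn't claim that yet. The nerve sits ventral of centre, and red/green cone loss often forms a narrow band just above it. Your 75% region may therefore be ventral too, while cones below the nerve may simply have survived. Messy rows fit this, since regenerated cones rarely restore the original mosaic.

1. Section the day-three eyes dorsoventrally through the nerve, alongside controls. At both times, define halves at the midpoint of the retinal arc.
2. Stain with zpr-1, DAPI and PCNA, map the lesion borders from that midpoint, and count at your day-28 positions, checking nuclei because injured cones can lose staining. Intact cones below the nerve mean sparing, while similar losses at both positions would support better regeneration there.
3. Next run, give EdU over roughly days two to five to identify new cones.

For lab meeting, I'd say, "At 28 days, red/green cone density is near control below the nerve and 25% lower above it, and I'm checking whether the initial damage differed."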